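The brightest cells in a protein export assay, packed with fluorescent cargo, are often discarded. Yet they best reveal the loss of the export protein SEC23A. Lightly loaded cells barely slow down, probably because a related protein can handle their traffic.

Calcium sensors offer another example. Variants that seem equivalent in a simple buffer can separate widely once magnesium is present, as it is in cells, because it brightens their baselines by different amounts. In each case, tidying the conditions removes what would have exposed the difference.

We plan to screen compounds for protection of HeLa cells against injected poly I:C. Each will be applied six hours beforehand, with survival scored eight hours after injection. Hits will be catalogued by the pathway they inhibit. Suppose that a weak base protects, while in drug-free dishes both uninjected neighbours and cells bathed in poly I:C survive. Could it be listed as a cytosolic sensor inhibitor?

The bathed cells correspond to the light cargo load and the simple buffer. They receive an endosomal signal while protein synthesis continues, so their survival understates what that signal does in injected cells. A compound acting on endosomes could be filed under the wrong target, and weak bases often neutralise endosomes.

Injection does not remove this possibility. In HeLa, complete, rapid killing depends on acidic endosomes and the TLR3 adaptor TRIF, whose signal becomes lethal when PKR shuts down translation and depletes the caspase-8 inhibitor cFLIP.

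Leave the target unassigned. Run the compound beside 20 µM chloroquine, and stain G3BP1 and TIAR for stress granules, which should persist if PKR remains active. Then retest in TRIF knockouts, where a purely endosomal inhibitor should add no protection.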